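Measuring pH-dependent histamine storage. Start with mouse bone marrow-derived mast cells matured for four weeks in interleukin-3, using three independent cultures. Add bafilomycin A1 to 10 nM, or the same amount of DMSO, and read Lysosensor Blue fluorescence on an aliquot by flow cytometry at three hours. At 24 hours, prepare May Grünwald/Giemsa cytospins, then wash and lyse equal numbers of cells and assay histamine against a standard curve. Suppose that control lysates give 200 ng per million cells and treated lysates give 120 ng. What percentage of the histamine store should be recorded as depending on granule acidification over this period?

Bafilomycin A1 inhibits the vacuolar proton pump, and a fall in Lysosensor Blue fluorescence at three hours confirms that the granules have lost acidity. Histamine uptake depends on that proton gradient, and its retention on the granule matrix is favoured by low pH, so the store should decline as the granules neutralize.

Prolonged pump inhibition can kill cells, which raises the question of whether the missing histamine simply leaked from dead ones. For that to explain the result, roughly four in ten of the cells counted into the treated lysate would have to be dead and empty. That is unlikely after one day at 10 nM in mature, slowly dividing mast cells, and damage on that scale would be obvious on the cytospins. Washing and lysing equal numbers also means that cells lost outright do not lower the value.

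The decrease relative to DMSO is 200 − 120 = 80 ng per million cells, and 80/200 is 0.40. Record 40% of the histamine store as dependent on granule acidification over 24 hours.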